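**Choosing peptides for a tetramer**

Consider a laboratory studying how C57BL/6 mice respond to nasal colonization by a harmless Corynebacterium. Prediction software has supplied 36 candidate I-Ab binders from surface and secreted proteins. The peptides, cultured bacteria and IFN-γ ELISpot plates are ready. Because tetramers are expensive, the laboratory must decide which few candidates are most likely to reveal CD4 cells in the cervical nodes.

The customary screen primes mice with bacteria and recalls with peptides, but it can miss useful epitopes, probably because each commands only a sliver of the response. It is better to expand the relevant cells with peptide first and then ask whether they recognize processed bacteria.

Inject nine-peptide pools subcutaneously, at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant. After 12 days, plate 500,000 CD4 cells with 300,000 irradiated naive splenocytes. Stimulate for about 46 hours with either titrated whole killed bacteria or three-peptide subpools. Subtract unstimulated counts, and demand that both responses surpass those of adjuvant-only animals. Narrow the positive subpools by immunizing fresh mice.

Bacterial recall is the deciding measurement. A cleaved signal peptide, for example, may immunize strongly yet go unpresented from bacteria.

The procedure rests on limited evidence, and some selected epitopes will fail. Prepare two tetramers and verify, by magnetic enrichment, that colonized mice have more CD44-high CD4 binders than sham controls, with little staining of CD8 cells.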